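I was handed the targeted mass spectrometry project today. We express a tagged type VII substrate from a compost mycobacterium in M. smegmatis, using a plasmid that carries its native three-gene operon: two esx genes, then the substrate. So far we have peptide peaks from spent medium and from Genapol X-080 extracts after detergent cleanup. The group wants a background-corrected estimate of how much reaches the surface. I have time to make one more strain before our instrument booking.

The two esx genes ahead of the substrate are what matter here, because they give me a better-supported blank than a secretion motif mutant.

My reflex would be to swap the motif tyrosine for alanine. But release and extractability can have different requirements, and such a mutant can leave the medium empty while giving a full-sized extract signal. If I subtracted that as background, I would conclude that almost nothing reaches the surface. Measuring peptides more precisely would not rescue me, because the protein really would be in the extract. Changing both conserved motif residues is not a proven fix either.

First, I will delete both esx genes from the plasmid, leaving the promoter and the substrate's ribosome-binding site, reading frame, motif and tag untouched.

Second, I will grow the parent and deletion strains together and measure the same peptides in whole cells, medium, extract and extracted pellet. Splitting lysates into soluble and insoluble material will not do, as that distribution can stay the same when export stops.

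Third, I will check that the deletion strain makes enough substrate that I would detect it if the usual share were extracted. I will not demand a buildup, which often fails to occur with blocked substrates.

Fourth, I will monitor a cytosolic protein for lysis and an endogenous surface protein to show that extraction and general export still work.

Fifth, I will use the strain as my blank only if the substrate is present in cells and undetectable in both medium and extract. A lingering signal could mean compensation by chromosomal esx copies, export without the pair or nonspecific extraction. I would then need a mutant of the responsible secretion system.

The evidence for this choice is qualitative and limited to one substrate, and the mechanism is unknown, so these checks are essential. Finally, I will immunostain intact bacteria before calling the protein surface-exposed.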